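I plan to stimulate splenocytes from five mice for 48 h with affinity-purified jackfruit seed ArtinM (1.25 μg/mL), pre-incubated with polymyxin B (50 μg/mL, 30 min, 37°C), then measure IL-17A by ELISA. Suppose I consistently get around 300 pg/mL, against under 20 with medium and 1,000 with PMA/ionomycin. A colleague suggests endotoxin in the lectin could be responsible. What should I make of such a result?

Polymyxin B binds the lipid A of endotoxin and blocks its activation of TLR4. At 50 μg/mL, it is in large excess: even if endotoxin made up 1% of your lectin by mass, that would be only about 12 ng/mL in culture. Endotoxin alone is also a weak inducer of IL-17A in unprimed splenocytes, because it mainly activates myeloid and B cells. To explain your result, enough would have to escape neutralization to drive nearly a third of the PMA/ionomycin response, which is very unlikely.

I would take the result as showing that ArtinM induces IL-17A in spleen cell cultures, at least 15-fold above medium and consistently across your five mice.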